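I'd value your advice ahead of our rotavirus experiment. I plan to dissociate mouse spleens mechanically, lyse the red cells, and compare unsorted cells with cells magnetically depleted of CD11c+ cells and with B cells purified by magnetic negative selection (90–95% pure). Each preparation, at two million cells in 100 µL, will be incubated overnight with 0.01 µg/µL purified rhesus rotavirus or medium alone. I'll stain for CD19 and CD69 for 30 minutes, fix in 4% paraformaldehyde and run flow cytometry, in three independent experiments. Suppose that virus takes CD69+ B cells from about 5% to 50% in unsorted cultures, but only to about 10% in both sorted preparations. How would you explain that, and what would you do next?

Following the B cells from spleen to cytometer, all three preparations share dissociation, lysis, culture and staining, so the difference arises at sorting. Could that handling leave them unresponsive? It would have to remove nearly 90% of the response, from a 45-point rise to five. That is unlikely, because both methods leave conventional B cells essentially unlabelled, and such cells normally respond well to stimulation.

Could the responding B cells have left with the beads? Some express CD11c, but only a few percent, far too few to account for half the population. Scoring CD69 within the CD19 gate also allows for the changed composition. What both sorts do remove is dendritic cells, along with whatever they would have secreted overnight.

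The likeliest explanation is that most B cell activation is indirect and requires CD11c+ cells, probably plasmacytoid dendritic cells releasing type I interferon, a strong inducer of CD69. Next, I would add the CD11c+ fraction back to purified B cells, then compare plasmacytoid with conventional dendritic cells. Include mock-sorted cells, a viability dye and an anti-IgM or LPS control to confirm responsiveness. Then measure supernatant interferon-alpha and block IFNAR. I expect add-back to restore the response and receptor blockade to reduce it substantially.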